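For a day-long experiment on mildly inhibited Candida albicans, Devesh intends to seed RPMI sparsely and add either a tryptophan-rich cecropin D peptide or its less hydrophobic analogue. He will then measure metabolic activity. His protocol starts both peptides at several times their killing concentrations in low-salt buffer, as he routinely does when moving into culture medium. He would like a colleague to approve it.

Those doses overshoot for the tryptophan-rich peptide, which inhibits such cultures by 90% at its buffer killing concentration. The analogue needs around 30 times its own, so no shared adjustment works. Devesh should run separate twofold dilutions in RPMI, at his intended density and duration, going below the buffer values as well as above. He should compare XTT reduction with untreated wells and check membranes with Sytox Orange. Approve the protocol once each peptide has a dose that inhibits partly and leaves most cells intact, even if it is below the buffer value.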